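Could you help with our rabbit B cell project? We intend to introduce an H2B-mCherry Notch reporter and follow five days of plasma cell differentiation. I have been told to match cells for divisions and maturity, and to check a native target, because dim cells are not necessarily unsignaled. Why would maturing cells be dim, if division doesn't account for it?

The cause is unsettled. Differentiating cells may remove the tagged histone, stop making it, or arise preferentially from dim founders. The pattern itself is clear in H2B-Venus reporter mice: in LPS culture, more differentiated B cells are more often dim at equal division number, and roughly half of fresh marginal zone B cells are dim with abundant Hes1. Treat your rabbit reporter's reliability as open. Load a division dye, compare mCherry within one generation and plasma cell stage, and measure HES1 transcripts in sorted dim and bright cells before assigning Notch status.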